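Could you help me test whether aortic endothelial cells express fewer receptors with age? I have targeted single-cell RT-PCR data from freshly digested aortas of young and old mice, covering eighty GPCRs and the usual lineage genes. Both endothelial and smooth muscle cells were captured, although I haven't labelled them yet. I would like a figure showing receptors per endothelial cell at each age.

Aortic endothelial cells can all carry faint Myh11, so demanding its absence could leave you nothing to count. Evidence for this is limited, so first plot Myh11 Ct for Cdh5-positive candidates beside your smooth muscle cells at each age. If weak signal is widespread, cut midway between the medians, provided there is a clear gap. Keep candidates with later or undetected Myh11, and flag overlaps. Confirm that they generally express Gpr116 and Eltd1, with little Lgr6 or Mrgprf. Then count receptors per cell, distrusting any that track residual Myh11.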